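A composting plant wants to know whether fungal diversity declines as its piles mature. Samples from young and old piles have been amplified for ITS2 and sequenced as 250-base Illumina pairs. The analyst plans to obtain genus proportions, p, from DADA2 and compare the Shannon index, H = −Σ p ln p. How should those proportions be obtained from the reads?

Trim each primer-free read at its own quality drop before filtering, using paired-end Trimmomatic with SLIDINGWINDOW:5:20. The reason follows from how counts arise.

Suppose genus i supplies nᵢ pairs, of which a fraction sᵢ survives filtering and merging. Its observed proportion is

pᵢ = nᵢsᵢ / Σ nⱼsⱼ.

Survival cancels only if all genera share it. Yet some taxa's reads degrade abruptly midway. Expected errors equal Σ 10^(−Q/10), so a hundred Q10 bases contribute ten, far beyond maxEE=2. Admitting such reads still leaves mismatches that prevent merging. Thus sᵢ can approach zero however large nᵢ is, and losing a dominant genus can make an uneven pile look diverse.

Removing the tails addresses both failures, provided that

forward length + reverse length ≥ amplicon length + 12.

A fixed cut would also shorten good reads, sacrificing long amplicons. Hence trim individually, filter complete pairs with truncLen=0, learn errors, denoise, merge and calculate H.

These window settings are not established for compost. Compare retention and H with and without trimming, and verify recovery with a mock that includes long amplicons.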